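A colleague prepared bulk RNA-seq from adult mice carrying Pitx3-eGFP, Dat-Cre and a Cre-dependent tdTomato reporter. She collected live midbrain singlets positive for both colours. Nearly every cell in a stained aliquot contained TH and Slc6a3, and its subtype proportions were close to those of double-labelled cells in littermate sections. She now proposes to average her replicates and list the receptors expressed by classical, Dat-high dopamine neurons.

Treating a sorted pool as dopamine neurons is the usual approach, and it fails when Pitx3-eGFP alone defines the pool. That reporter admits Dat-low neurons, roughly half non-dopaminergic, which can grow from a small minority to most of an adult sort.

Here, however, collection also required Dat-Cre-driven tdTomato, which largely excludes those cells. Her aliquot confirms their identity and agrees with intact tissue, and her stated target matches her gate. She should go ahead, normalise the libraries, average the replicates and compile the receptor list as planned.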